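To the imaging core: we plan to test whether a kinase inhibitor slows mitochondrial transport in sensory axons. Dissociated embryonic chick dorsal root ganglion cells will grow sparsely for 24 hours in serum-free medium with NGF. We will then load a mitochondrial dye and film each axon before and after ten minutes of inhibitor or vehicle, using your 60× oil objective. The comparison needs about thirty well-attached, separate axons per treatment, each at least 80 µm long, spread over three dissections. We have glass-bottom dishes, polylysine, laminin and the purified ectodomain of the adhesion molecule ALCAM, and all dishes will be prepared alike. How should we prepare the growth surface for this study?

You need about ten usable axons per treatment from each dissection, reaching 80 µm within a day and staying still through a solution change. That is a modest demand for embryonic chick sensory neurons in NGF. On laminin, I would expect many to grow well beyond that length.

Polylysine alone would hold the cell bodies, but outgrowth tends to be slower, and serum-free medium supplies little additional matrix. Laminin alone promotes growth but can attach unevenly to bare glass. Layering it over polylysine addresses both weaknesses. ALCAM can support some outgrowth, but its activity depends on how the ectodomain sits on the surface, and nothing in your question calls for that extra uncertainty.

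Laminin does signal through integrins and downstream kinases, so it could influence baseline transport or drug sensitivity. However, inhibitor and vehicle dishes will share the coating, and each axon serves as its own baseline. The surface therefore sets the context of your result without creating a difference between treatments. Fluid disturbance, dye exposure and repeated illumination are likewise shared with the vehicle group.

Vigorous growth could produce crossings or bundles, and laminin also helps glial cells spread, but sparse plating and a short culture should leave enough isolated axons. The coating is far too thin to trouble the oil objective. The remaining possibility is that the inhibitor loosens or retracts axons, which could resemble altered transport, though that would be visible in your movies.

I would coat clean glass with 0.1 mg/mL polylysine for an hour, rinse three times with sterile water, let it dry, and then apply 10 µg/mL laminin for two hours at 37°C. Leave out the ALCAM. Take care that the laminin never dries before plating, and confirm in the second movie that each axon has stayed attached, noting any losses by treatment. I am confident that this ordinary preparation will give you the axons you need.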